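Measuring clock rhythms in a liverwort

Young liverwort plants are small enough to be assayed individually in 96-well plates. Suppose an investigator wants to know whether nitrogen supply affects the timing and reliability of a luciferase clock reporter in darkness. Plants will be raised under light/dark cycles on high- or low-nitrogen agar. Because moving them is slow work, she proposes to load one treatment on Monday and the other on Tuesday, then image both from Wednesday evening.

The days between loading and recording are part of the experiment. In Arabidopsis seedlings entrained in white light and assayed on 3% sucrose with DMSO, one to three extra light/dark cycles in wells progressively weaken the rhythms that follow in darkness. Each cycle delays phase by about an hour, and after three, around a quarter of seedlings fail curve fitting. These effects are not established for liverworts, where extra cycles should be treated as a variable to control. The proposed schedule gives one treatment two cycles and the other one, so any effect of waiting would be read as an effect of nitrogen.

Plants also age while they wait, and age could be responsible instead of the wells. The following procedure keeps groups comparable in either case.

1. Start one batch of plants for each recording date, with both nitrogen treatments begun together. Choose a single transfer age for all batches.

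2. Entrain on growth plates. The Arabidopsis conditions offer a starting point: 12 h light/12 h dark at 22°C, under 100 μmol m^-2 s^-1 white light.

3. Prepare the wells beforehand, keeping luciferin, sugar and any solvent identical between treatments.

4. Transfer in the second half of the day, alternating between treatments. Load only as many plants as can be handled before dusk.

5. Begin recording at that dusk, in darkness at a constant temperature such as 21°C.

6. Fit every trace by FFT-NLLS to estimate period, phase and relative amplitude error (RAE). A higher RAE indicates a less reliable rhythm.

7. Assign failed fits an RAE of 1, because an average of fitted plants alone leans toward strong rhythms. The inclusive mean is (sum of fitted RAEs + number of failures) / total plants. Report it with the fitted-only mean and the failure percentage.

The investigator should replace her single large run with two smaller ones, each containing both nitrogen treatments at the same age and each recorded from dusk on its loading day.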